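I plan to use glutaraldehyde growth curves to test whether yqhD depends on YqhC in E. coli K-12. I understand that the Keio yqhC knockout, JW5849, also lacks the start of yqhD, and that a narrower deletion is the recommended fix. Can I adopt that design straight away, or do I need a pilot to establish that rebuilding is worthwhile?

Build the deletion inside the yqhC coding sequence, leaving yqhD and the whole intergenic region in place, and sequence both junctions. You need no pilot. The regulation at this locus is real, and narrower deletions do give the expected glutaraldehyde sensitivity.

A pilot with JW5849 could not settle anything in any case. It lacks the start of yqhD and, going by its construction primers, all the intergenic DNA. That very likely inactivates yqhD directly, so its sensitivity agrees with the right answer without being evidence for it. Removing the cassette would leave the same gap.

If you are unsure where the control elements end, one workable approach is to make two deletions, one beginning just after the yqhC start codon and one farther in.

Run your curves with the new strain, JW5849, the parent, a yqhD knockout, knockouts of co-regulated genes and an unrelated knockout with the same cassette. Also supply yqhC alone on a plasmid, which should rescue the new strain but cannot repair yqhD. Start the construction now, and report JW5849 as a double mutant.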